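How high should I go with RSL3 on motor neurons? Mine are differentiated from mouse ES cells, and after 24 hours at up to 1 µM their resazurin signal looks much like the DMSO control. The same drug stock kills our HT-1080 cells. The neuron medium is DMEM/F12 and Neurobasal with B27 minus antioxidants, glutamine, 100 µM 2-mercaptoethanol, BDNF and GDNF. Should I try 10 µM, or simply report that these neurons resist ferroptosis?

Your medium contains 100 µM 2-mercaptoethanol, which can hide RSL3 sensitivity even with antioxidant-free B27. Targeting GPX4 directly, downstream of cystine uptake, does not make a drug immune to thiol additives.

Before raising the dose, repeat the titration on sister wells with and without mercaptoethanol, extending it below 1 nM. For the latter, exchange the medium fully and make the drug dilutions without it too. Normalize each series to its own healthy DMSO controls. Experience varies among labs, so let that comparison decide. Your present result cannot establish intrinsic resistance.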